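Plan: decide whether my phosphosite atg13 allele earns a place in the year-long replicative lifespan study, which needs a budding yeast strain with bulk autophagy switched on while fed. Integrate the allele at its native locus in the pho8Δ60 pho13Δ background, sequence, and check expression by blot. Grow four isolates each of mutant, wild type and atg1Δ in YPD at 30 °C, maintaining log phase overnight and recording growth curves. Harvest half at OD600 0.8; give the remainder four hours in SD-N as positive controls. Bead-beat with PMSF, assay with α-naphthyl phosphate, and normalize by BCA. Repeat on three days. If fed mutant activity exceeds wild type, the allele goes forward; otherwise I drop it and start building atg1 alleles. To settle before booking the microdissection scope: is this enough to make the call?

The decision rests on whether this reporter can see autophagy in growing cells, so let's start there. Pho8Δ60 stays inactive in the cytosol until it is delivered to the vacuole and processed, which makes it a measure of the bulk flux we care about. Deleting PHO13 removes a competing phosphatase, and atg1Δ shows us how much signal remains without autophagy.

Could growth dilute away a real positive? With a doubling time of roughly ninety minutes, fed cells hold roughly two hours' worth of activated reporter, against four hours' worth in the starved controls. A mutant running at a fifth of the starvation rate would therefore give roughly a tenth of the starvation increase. Could we see that tenth? Dilution shrinks the difference between strains while assay background remains, so useful, continuous autophagy could vanish into the scatter. The risk is greatest during rapid division, exactly what log phase in YPD provides. It eases in synthetic medium, where growth is slower, and largely disappears in starved cells, which barely divide. An active allele could therefore look like wild type in YPD yet stand out once division stops, though evidence across alleles is thin.

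So we can't drop the allele on this plan's negative. Let's add an arm that arrests division while leaving cells fed and TORC1 active. We would split the cultures at OD600 0.3, give one portion 200 mM hydroxyurea, and assay at four and eight hours. If mutant activity climbs while wild type stays at baseline, the allele goes forward. If it stays flat too, dropping it is much better justified.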